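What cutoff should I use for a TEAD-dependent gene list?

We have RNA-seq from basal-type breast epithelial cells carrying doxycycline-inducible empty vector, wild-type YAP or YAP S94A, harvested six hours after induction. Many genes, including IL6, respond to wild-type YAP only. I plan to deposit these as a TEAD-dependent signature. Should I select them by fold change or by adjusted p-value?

Best answer: Neither cutoff will justify that name. S94A impairs YAP's association with SRF too, so your list can mix the targets of different partners. IL6 is a particular worry, since in basal mammary cells it can fail to respond to S94A yet rise when TEAD is removed.

Build the signature from a depletion experiment:

1. Use your reads to identify the expressed TEAD paralogs, and silence them together.
2. Sequence induced vector and wild-type YAP cells, each with control or TEAD knockdown.
3. Verify that CYR61 and ANKRD1 drop, or the run cannot answer the question. CTGF is unsuitable because it also responds to SRF.
4. For each clearly induced gene, use normalized, unlogged expression to calculate (YAP − vector with knockdown)/(YAP − vector with control), watching for shifted baselines.

Provided the cells are healthy, genes near zero belong in your signature. Those around one or higher probably do not, although residual TEAD remains possible. Intermediate values may reflect partial dependence or incomplete silencing. Meanwhile, call your existing list "S94A-sensitive."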